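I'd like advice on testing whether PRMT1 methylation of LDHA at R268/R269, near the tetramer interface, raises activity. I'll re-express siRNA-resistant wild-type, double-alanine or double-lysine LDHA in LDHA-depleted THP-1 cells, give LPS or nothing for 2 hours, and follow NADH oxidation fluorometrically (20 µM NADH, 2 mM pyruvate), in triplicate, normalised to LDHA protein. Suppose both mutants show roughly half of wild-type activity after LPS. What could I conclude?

Consider what the mutant enzyme goes through. From the moment it is made, it lacks two arginines near a subunit interface, whether or not LPS or PRMT1 ever acts on it. Alanine removes their charge, while lysine keeps the charge but loses the guanidinium group's reach and hydrogen bonding. Both could weaken assembly. Lysis and dilution then favour dissociation of a marginal tetramer while it waits for the assay. The methyl groups should survive that handling, but the active tetramer may not, and normalising to LDHA protein still counts inactive subunits. A twofold loss from this alone is entirely plausible.

In the cuvette, the enzyme also has only 20 µM NADH, which is not safely saturating and runs down quickly. Altered cofactor affinity could therefore contribute, although early linear rates and a check at higher NADH would readily address that.

You could conclude that R268/R269 are needed for full activity under these conditions, but not that methylation raises activity. Your unstimulated samples are the key comparison. If the mutants are already at half activity and respond proportionally to LPS, an intrinsic defect is the likeliest reading, though basal methylation remains possible. If they start equal and only wild type rises, regulation through these residues is more convincing. To attribute that to methylation, show that PRMT1 depletion or inhibition reduces methylation at these sites and lowers wild-type activity while sparing the mutants. Also compare the three unmethylated recombinant proteins: if the twofold gap persists there, the substitutions themselves explain it.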